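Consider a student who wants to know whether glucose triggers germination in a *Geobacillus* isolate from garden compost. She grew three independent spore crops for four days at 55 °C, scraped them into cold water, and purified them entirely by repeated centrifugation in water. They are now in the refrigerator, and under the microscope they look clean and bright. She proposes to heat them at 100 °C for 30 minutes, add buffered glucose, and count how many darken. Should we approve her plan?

Yes, we should. Before anyone boils spores of this genus, I ask how they were cleaned. In *Geobacillus* and *Parageobacillus*, an ethanol cleanup is itself an activation, and standard heating afterward can remove nearly all the response to sugar. But her crops were purified entirely in water. Heating will be their only activation, and they need it, because water washing alone leaves these spores unresponsive.

So she goes ahead. She sets aside a little of each crop as an unheated control, holds the rest at 100 °C for 30 minutes, and cools it on ice. She keeps the three crops separate throughout, since their agreement will tell her whether the response is reproducible. Her four days of sporulation at 55 °C were appropriate, so there is nothing to regrow.

Next she divides every portion between buffer containing 100 mM glucose and buffer alone, and incubates the tubes at 55 °C. The sugar-free tubes show how much darkening would have happened anyway.

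At the start, and again at four hours, she examines 100 to 150 spores per tube by phase contrast. Bright spores are dormant, while both grey and dark ones count as germinated. She divides the number germinated by the number examined, n, to get the fraction p, and calculates its standard error as √[p(1−p)/n]. Anything under about 5% goes in her table as below quantification.

How does she read that table? A clear rise in the heated spores with glucose, beyond any rise in buffer, means that glucose triggers germination, and a detailed time course becomes worthwhile. If nothing darkens, she plates on rich agar before saying anything about viability, since living spores can stay dormant in buffered sugar. She can start heating this afternoon.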